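**Locate the oxygen before modeling a quinoline N-oxide ligand**

In a cryocooled protein crystal measured at a synchrotron, a ligand added as a quinoline N-oxide can appear with its oxygen on a ring carbon instead of nitrogen. Fixing connectivity to match the synthesized compound then produces the wrong isomer, with one atom misplaced by roughly 2.5 Å. Restraints keep the wrong model looking tidy, and stock purity establishes only what went into the drop. Your best bet is to let the density place the oxygen.

X-rays during collection are one possible cause, and radiation induces similar N-oxide rearrangements in other systems. The isomer could instead form earlier, for example through light exposure in the stock or drop, and the protein might bind it selectively.

Anyone modeling such a ligand should check the oxygen's position in an omit map. This uses existing data and applies whichever cause is right.

1. Calculate a difference map before building the ligand, with waters removed from the site. If it is already built, use a simulated-annealing omit map.
2. Orient the ring by its shape and substituents, and rule out a flipped pose.
3. Keep the N-oxide if the oxygen density adjoins nitrogen. Density 1.2–1.4 Å from a neighboring carbon indicates migration, while missing density is inconclusive.
4. If migration looks plausible, refine each isomer identically with its own restraints, using about 1.30 Å for N–O and 1.24 Å for a quinolone C=O. Compare local difference peaks, oxygen B-factors and hydrogen-bond partners, because R-free is too insensitive to decide.
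5. Do not use a migrated oxygen's contacts to explain the N-oxide's potency.

If the oxygen has moved and you need the intact complex, compare washed, unexposed crystals with fresh stock by HPLC, since intact mass cannot distinguish isomers. Finding the isomer shows that it forms without X-rays, while finding only N-oxide points to the beam and makes a lower-dose dataset the first thing to try.

The change occurs in a quinoline N-oxide bound to *Bacillus anthracis* IMP dehydrogenase and is visible at about 2 Å resolution. Check other proteins and heteroaromatic N-oxides before trusting the supplied connectivity. In a related enzyme near 3 Å, the same compound can appear unchanged. That is not a like-for-like comparison, because the protein, crystal packing or data quality could be responsible as well as resolution.

When the map cannot distinguish the isomers, keep the supplied compound and state the uncertainty. By default, locate the oxygen from omit density, deposit the species it supports, and report both the compound added and the compound modeled.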